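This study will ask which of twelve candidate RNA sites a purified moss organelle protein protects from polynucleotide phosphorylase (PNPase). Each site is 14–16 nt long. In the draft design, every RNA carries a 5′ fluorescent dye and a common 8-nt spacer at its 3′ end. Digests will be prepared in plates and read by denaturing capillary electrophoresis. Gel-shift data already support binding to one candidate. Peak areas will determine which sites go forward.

**Substrate choice.** A missing peak will not be read as absent binding, since PNPase can degrade a short, tailed site that a protein does bind. Experience with tail removal is uneven across labs. Before ordering the panel, we will therefore digest the known binder both with its spacer and as an otherwise identical RNA ending 0–1 nt after the site.

**Measurement.** Survival will be the full-length peak area with protein and PNPase, divided by the area with protein alone. We will also record shorter peaks that depend on the protein.

**Controls.** One reaction will substitute an equal mass of BSA, and another will use nonbinding RNA. Survival in either will require adjusting the assay.

**Decisions.** The spacer stays if that RNA survives or gives a protein-dependent fragment. If only the trimmed form survives, all twelve sites will be ordered trimmed. If neither does, we will reconfirm binding and try a longer site, less enzyme or Dis3. In the final panel, protected sites will advance, and unprotected sites will go to a direct binding assay.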